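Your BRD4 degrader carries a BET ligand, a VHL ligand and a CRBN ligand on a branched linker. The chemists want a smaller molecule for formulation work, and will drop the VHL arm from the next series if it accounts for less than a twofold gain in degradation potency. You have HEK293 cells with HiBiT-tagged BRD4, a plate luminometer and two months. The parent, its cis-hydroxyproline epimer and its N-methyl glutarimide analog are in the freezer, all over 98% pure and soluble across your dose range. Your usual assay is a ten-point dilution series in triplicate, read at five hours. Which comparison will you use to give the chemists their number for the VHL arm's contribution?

The chemists want to know what VHL recruitment adds to a molecule that already recruits CRBN. The N-methyl glutarimide analog disables CRBN, so it shows what VHL can do alone. That could be impressive even if the arm is redundant in the parent. The cis-hydroxyproline epimer disables VHL binding while retaining CRBN, which makes it the relevant partner.

Purity and solubility are adequate, and a trace of parent should not matter much when the epimer is itself active. Five hours is a reasonable reading time, and ten concentrations should define the potency if I exclude any hook at the top.

But an epimer control normally answers a yes-or-no question, where degradation disappears and a modest difference in cell entry is irrelevant. Here both compounds should degrade BRD4, and the decision turns on only twofold. Inverting that hydroxyl could change internal hydrogen bonding and folding in a large, poorly permeable molecule. A resulting twofold change in intracellular exposure is plausible, and it would look exactly like a contribution from VHL. More replicates would not separate the two.

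I can measure that difference by comparing the same compounds in cells without VHL, where both must work through CRBN. Comparing the parent alone across the two cell lines would confound the answer with other effects of losing VHL, but those should largely cancel in a ratio. Two months is enough to make a knockout pool from the reporter line.

I would report the epimer's DC50 divided by the parent's in the existing cells, divided again by that same ratio in VHL knockout cells, from three independent runs. My one check is that the N-methyl analog loses its activity in the knockout pool. A corrected value below two means dropping the arm. I am fairly confident that this isolates the contribution of VHL recruitment, although a result close to two will be a marginal call given ordinary assay variation.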